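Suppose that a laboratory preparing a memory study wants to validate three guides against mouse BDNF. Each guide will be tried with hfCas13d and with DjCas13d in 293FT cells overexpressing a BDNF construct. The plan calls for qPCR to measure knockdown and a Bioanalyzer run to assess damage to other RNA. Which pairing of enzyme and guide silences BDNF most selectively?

Selectivity in this setting is best screened with an untargeted fluorescent protein. An electropherogram mainly displays rRNA, which DjCas13d spares even when an abundant target leads it to dysregulate hundreds of genes. The much cleaner hfCas13d therefore usually looks no better.

Transfect equal amounts of the enzyme plasmids, include mCherry in every well, and give each enzyme its own non-targeting control. After 48 hours, verify BDNF knockdown and calculate for each pairing:

Reporter loss = 1 − (mCherry with BDNF guide ÷ mCherry with non-targeting guide).

Expect a greater loss with DjCas13d, in keeping with its wider disruption. Certain guides also produce a loss with hfCas13d, so compare magnitudes. Then sequence RNA from the leading pairing and its control in triplicate, at roughly 25 million reads per sample.

This behavior has not been established for AAV delivery or animals, and the memory experiments will need their own RNA-seq check. For now, shortlist the pairing with adequate knockdown and the smallest reporter loss, and accept it only if sequencing shows little disturbance.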